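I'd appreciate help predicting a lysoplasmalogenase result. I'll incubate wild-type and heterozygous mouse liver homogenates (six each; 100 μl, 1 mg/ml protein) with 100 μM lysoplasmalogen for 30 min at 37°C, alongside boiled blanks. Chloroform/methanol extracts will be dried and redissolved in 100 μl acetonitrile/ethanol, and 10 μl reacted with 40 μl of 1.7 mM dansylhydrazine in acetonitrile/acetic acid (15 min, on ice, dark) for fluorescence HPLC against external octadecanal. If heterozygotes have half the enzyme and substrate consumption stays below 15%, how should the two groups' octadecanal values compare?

Calibrating with pure octadecanal assumes that the aldehyde is fully dissolved, that reagent is in excess, and that nothing else releases the same compound. Your liver extract needs to share those properties.

Co-extracted lipids could compete for reagent or hinder labelling, but the amounts are small. Each reaction has 68 nmol of dansylhydrazine against at most 0.15 nmol of product and roughly 2 to 3 nmol of tissue lipid. Most of that lipid carries ester groups, which barely react on ice, and it is dilute in organic solvent. Competitors would have to consume much of the reagent to matter. Any modest effect on yield should also be shared by both genotypes, shifting absolute values while preserving their ratio.

Unlike the standard, your extract also contains unspent lysoplasmalogen, whose vinyl ether can release aldehyde in acid. Strong mineral acid would swamp the enzymatic signal, but acetic acid for 15 minutes on ice should leave it largely intact, and your boiled blanks capture the small background.

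Liver can also oxidise fatty aldehydes, which boiled blanks would miss. However, that needs NAD+, which falls to a few micromolar at most in such a dilute homogenate, and a similar fractional loss would again preserve the ratio.

With consumption below 15%, product should track enzyme amount closely. Expect heterozygotes to give about half the wild-type octadecanal after blank subtraction. For example, 1.2 nmol per wild-type incubation would correspond to roughly 0.6 nmol in heterozygotes.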